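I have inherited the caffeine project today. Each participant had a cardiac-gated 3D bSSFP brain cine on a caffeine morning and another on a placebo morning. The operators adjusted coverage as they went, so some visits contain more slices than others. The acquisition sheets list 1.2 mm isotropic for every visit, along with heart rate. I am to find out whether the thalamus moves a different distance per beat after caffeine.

I will use phase-based optical flow. Could the acquisition manufacture a difference between mornings? That becomes a concern when voxels exceed about 1.8 mm, where estimates can grow, possibly because brightness changes in mixed tissue and fluid get interpreted as motion. But every visit here is at 1.2 mm, and extra slices only extend coverage. I can do the usual paired analysis without a resolution calibration.

1. I will pad all volumes to the same dimensions, since those determine the filters. Padding in image space keeps my spacing at 1.2 mm.
2. I will pass each frame through a complex steerable pyramid with six orientations, saving the response R, its amplitude A, and its phase φ.
3. I will join five copies of the cardiac cycle to sharpen the temporal filter, then retain the first through fourth heart rate harmonics of Δφ.
4. I need the spatial gradient, ∇φ = Im(conj(R)∇R)/A². I will demodulate R before differentiating numerically and add the carrier term back analytically.
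5. I will solve for the u that makes Σ W·A²(∇φ·u − Δφ)² smallest over all orientations, the two finest levels, and a Gaussian neighbourhood W. My starting σ is 6 mm, or five voxels.
6. I will amplify levels and temporal bands individually, keep those with coherent motion, and widen σ until the field settles. Those settings then stay frozen.
7. I will mask anything travelling over 1.5 voxels, watching the basilar artery in particular, and multiply the remaining displacements by 1.2 to get millimetres.
8. I will review the raw movies for global flicker and compare heart rates between mornings. Any phase-contrast or DENSE scans will serve as an amplitude check.

Then I will subtract each person's placebo thalamic amplitude from their caffeine value and report the mean change in apparent displacement with its confidence interval.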